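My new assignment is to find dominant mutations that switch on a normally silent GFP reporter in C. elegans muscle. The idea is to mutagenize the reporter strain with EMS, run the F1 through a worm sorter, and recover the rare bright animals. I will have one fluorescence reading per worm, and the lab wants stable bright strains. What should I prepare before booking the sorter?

The sorter will tell me about muscle, whereas a strain depends on the germline. That makes me wary of simply treating a plate of adults. With dominant unc-17 suppressors, doing so gives F1 candidates that mostly fail to transmit even when fertile, probably because they are mosaic. Treating L1 to L3 parents gives candidates that nearly always transmit. The same has not been shown for reporter activation, but I too am picking dominant mutants in the F1, and synchronizing worms is cheap.

So I need a bleach preparation, an overnight hatch in M9, and enough time on food to reach L2 or L3. Those larvae will get 0.05 M EMS for 4 hours. I will raise them on many plates and sort each plate's offspring separately, since pooling would hide which bright worms might be sisters.

I also need a small plate for every recovered animal. A heterozygote should give roughly three bright F2 for each dark one, and a wholly dark brood goes in the waste. I will schedule the bleach first and book the sorter for the offspring of those treated larvae.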